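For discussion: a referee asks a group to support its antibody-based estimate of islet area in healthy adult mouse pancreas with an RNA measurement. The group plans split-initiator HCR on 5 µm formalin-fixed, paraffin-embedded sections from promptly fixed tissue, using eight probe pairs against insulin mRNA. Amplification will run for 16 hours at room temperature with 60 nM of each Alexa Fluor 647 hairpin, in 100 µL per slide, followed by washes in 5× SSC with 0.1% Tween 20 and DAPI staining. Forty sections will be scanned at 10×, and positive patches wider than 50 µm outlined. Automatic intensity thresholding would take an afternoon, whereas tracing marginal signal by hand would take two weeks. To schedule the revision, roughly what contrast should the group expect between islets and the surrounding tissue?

A probe entering a beta cell meets one of the most abundant messages in any mammalian cell, typically tens of thousands of insulin transcripts or more. In the neighbouring acinar cell it finds essentially none. Eight pairs might be marginal for a scarce transcript in paraffin sections, but here we could lose most sites to crosslinking and sectioning and still have thousands of initiators per cell. The two mouse insulin genes are similar and both strongly expressed, so the choice between them should matter little.

Pancreatic RNase is the natural worry, but prompt fixation limits its opportunity, and short probe sites tolerate some fragmentation. Could so much target exhaust the hairpins instead? We supply 6 pmol of each, about 3.6 trillion molecules. Even assuming a generous ten billion initiators per slide, that is 360 of each hairpin per initiator, with 16 hours to arrive. Any local depletion would cap an already bright signal.

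Over the exocrine tissue, a stray probe carries only half an initiator, so the hairpins mostly stay closed and wash away. Fixed acinar tissue and red cells do autofluoresce, but much less in the far red. A 10× objective would struggle with single transcripts, but we are collecting the summed light from patches several cells wide. The unlabelled alpha and delta cells lie mainly in a thin rim in healthy mice, so they affect the exact outline without making islets hard to find.

None of these gives us reason to expect marginal signal. We should expect bright, sharply bounded islets at least ten times above the surrounding tissue, and plausibly several tens of times or more. The exact ratio is an estimate, but we can be highly confident that automatic thresholding will work, so the group should schedule the afternoon. They should set the exposure on a bright islet before scanning the batch, since saturation could inflate the outlines.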